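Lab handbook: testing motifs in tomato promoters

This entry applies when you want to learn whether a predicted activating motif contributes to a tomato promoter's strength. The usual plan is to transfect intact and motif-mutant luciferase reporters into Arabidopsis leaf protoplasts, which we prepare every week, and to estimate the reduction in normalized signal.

1. Test both reporters in a second cell type too, ideally one where mutating a known site for the same activator reduces signal. One host can conceal a working site: in human cells, an HPV18 C/EBPβ-site mutation cuts activity about fourfold in HeLa and hardly at all in C33A.
2. Do about three independent parallel transfections. Even that example differs from lab to lab, and plant cells might act differently, so check yours.
3. Calculate mutant over intact within each host, to separate the mutation's effect from host differences.
4. Keep the leaf protoplasts if they show a drop. If only the second host does, use it and report the dependence on cell type.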